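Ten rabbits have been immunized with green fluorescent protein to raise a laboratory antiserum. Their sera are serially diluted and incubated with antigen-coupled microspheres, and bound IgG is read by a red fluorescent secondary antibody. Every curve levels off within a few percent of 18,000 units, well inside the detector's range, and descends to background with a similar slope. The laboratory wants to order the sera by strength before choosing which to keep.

The usual approach ranks sera by EC50, whose flaw is that it cannot register curve height. A simple binding model shows when this matters.

Let a serum contain antibody at concentration C, so that reciprocal dilution d leaves C/d. With antibody in excess over bead sites and an effective dissociation constant K, occupancy is (C/d) / (K + C/d). If full occupancy gives net signal H, then

net signal = H / (1 + dK/C).

The signal halves at d = C/K, so EC50 = C/K, and H has dropped out. When polyclonal samples have H values that differ by orders of magnitude, this loss can spoil the ranking, and curve area or a single-dilution signal is preferable.

Here every serum reaches about 18,000 units without detector clipping. H is constant, so dropping it loses nothing, and the differences lie in horizontal position.

Proceed with the ordinary fit, signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), using a common Top. Keep the sera with the largest EC50s. As C/K indicates, these titers reflect both the amount of antibody and its binding strength.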